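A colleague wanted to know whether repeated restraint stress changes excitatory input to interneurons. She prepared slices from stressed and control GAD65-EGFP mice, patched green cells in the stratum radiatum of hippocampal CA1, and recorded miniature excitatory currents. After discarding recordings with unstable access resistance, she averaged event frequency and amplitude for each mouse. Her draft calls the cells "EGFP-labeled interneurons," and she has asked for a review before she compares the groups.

A reporter's fluorescence shows where a transgene is active, and how well that matches a cell class depends on the brain region. In cortex and hippocampus, this line labels mainly interneurons derived from the caudal ganglionic eminence. In the basolateral amygdala, something like a third of its green cells appear to be principal neurons, although the evidence for that share is thin.

Had these been amygdala recordings, averaging all green cells would have pulled the result toward principal neuron values. She would have needed to stain for CaMKII in several mice, find the positive fraction p among green cells, and collect at least N/(1 − p) cells to obtain N interneurons. She would also have had to fill and classify each recorded cell.

Her cells, however, came from CA1, where the line's selectivity for interneurons is established. The amygdala figure does not apply, and it gives her no reason to enlarge the sample, discard cells or repeat the experiment. Her reading of the green cells is appropriate, and the analysis can go ahead in the ordinary way.

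1. Confirm that the same access resistance limits were applied to both groups, since recording quality affects which events can be detected.
2. Use the same event detection settings throughout, with the analyst blind to treatment.
3. Keep the averages for each mouse, because stress was applied to animals and cells from one animal are not independent.
4. Compare frequency and amplitude between groups, reporting each difference with its confidence interval and the numbers of cells and mice.
5. Name the line, region and layer in the methods. Retain the phrase "EGFP-labeled interneurons," since the line marks only a subset of hippocampal interneurons.

The review recommends that she run the comparison as planned.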